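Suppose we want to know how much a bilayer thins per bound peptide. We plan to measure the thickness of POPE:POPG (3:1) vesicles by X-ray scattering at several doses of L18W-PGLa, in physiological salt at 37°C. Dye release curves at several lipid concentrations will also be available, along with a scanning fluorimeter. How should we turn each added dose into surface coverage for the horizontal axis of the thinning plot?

Begin with conservation of peptide. At lipid concentration L, the total P divides into free peptide F and bound peptide xL, where x is the coverage we want. Defining the partition coefficient as K = xW/F, with water at W = 55.3 M, gives

P = F + xL = x(L + W/K).

If equal leakage means equal coverage, the doses giving a fixed leakage form a line against L, with slope x and intercept xW/K. This equi-activity route infers binding from its effect.

Tryptophan emission offers a second route, since it sums light from free and bound peptide. Equilibrate dye-free samples for an hour, excite at 280 nm with stirring, and subtract vesicle blanks. Fit a known concentration in buffer with one log-normal band near 355 nm. Fit each sample with two, holding the free band's position and width while its amplitude and the whole bound band, near 330 nm, vary. Then

F = reference concentration × (sample free amplitude/reference amplitude),

and x = (P − F)/L.

The two routes ought to agree, yet in this system leakage gives a K up to about eight times larger, which alone convicts neither. Since x = P/(L + W/K), the choice changes the thinning per peptide. It stops mattering only when L far exceeds W/K for the smaller K, where x approaches P/L. The spectral K also rises and falls with both peptide and lipid concentration, so it must be measured across the working range.

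The deciding step is to obtain F independently. At two or three peptide and lipid combinations shared by both methods, remove the vesicles by ultrafiltration and assay the filtrate. Match buffer, temperature and incubation time, and include a lipid-free recovery control.

If the filtrates agree with the spectra, plot thinning against spectral coverage. If they side with leakage, or with neither, build the axis from separation measurements at the scattering concentrations.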